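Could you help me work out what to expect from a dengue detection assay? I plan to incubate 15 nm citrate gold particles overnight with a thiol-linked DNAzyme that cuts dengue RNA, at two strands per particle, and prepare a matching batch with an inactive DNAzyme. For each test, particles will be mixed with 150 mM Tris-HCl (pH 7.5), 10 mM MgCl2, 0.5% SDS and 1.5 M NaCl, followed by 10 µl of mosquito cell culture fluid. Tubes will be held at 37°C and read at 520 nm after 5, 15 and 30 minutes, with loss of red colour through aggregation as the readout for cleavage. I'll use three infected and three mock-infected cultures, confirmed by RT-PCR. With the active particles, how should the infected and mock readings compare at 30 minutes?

Absorbance at 520 nm reports whether the gold stays dispersed, so it can indicate cleavage only if the particles survive the buffer without target. Citrate gold is stabilised by charge and ordinarily aggregates at some tens of millimolar NaCl or around millimolar magnesium. Surviving 1.5 M NaCl with 10 mM MgCl2 normally takes a dense DNA layer, roughly 100 strands on a 15 nm particle. Two strands leave almost all of its roughly 700 nm² surface unprotected.

SDS or culture proteins might slow aggregation, but SDS relies largely on charge that this salt screens, and the protein arrives after the salt. Any protection would reflect the medium's composition. With no dengue RNA present at all, the particles should still turn purple or grey and settle.

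Infected and mock tubes should therefore look much the same at 30 minutes, both having lost their red colour, probably by the first reading. The inactive particles should do likewise. Before using cultures, test particles in buffer alone and with fresh medium, then load the DNA densely by salt ageing and find conditions where blanks stay red. Because cleavage leaves the DNAzyme attached, confirm with purified target RNA that those stabilised particles actually respond.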